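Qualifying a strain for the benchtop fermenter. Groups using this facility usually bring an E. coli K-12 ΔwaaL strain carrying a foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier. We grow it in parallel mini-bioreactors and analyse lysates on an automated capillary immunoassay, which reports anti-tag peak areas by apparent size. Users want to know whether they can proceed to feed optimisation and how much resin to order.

1. Read the genotype. K-12 makes no O-antigen, yet its remaining O-antigen genes can impede conjugate production after waaL is removed. Optimising the feed leaves those genes in place.
2. Quantify the submitted strain, since some convert most of their carrier without further engineering. Within the detector's linear range, divide the baseline-corrected area of all glycoforms by that area plus the unmodified peak.
3. Confirm peak identity with glycan antiserum and a transferase-free control, because aggregates also appear at larger sizes.
4. Where conversion is poor despite confirmed glycan synthesis, try removing wbbH through wbbL by recombineering. Preserve wecA, and check that the pathway needs none of the deleted enzymes. A roughly tenfold yield gain is plausible for PglL with Klebsiella O2 galactan, but evidence for other systems is thin.
5. Run parent and mutant with matching plasmids, feed and induction, so that differences reflect the host.
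6. Choose the strain and resin volume from purified conjugate sugar per litre, as the fraction can rise merely because less carrier is made.
7. If conversion remains poor, examine glycan supply and transferase expression, since either can limit transfer.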